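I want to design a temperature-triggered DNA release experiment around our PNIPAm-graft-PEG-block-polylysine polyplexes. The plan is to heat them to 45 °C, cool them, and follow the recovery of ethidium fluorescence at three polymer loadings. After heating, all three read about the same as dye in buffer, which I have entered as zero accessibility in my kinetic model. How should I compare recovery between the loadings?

Establish that zero before fitting anything. The copolymer alone can remove roughly a quarter of ethidium's fluorescence, so your starting particles may already expose appreciable DNA, in different amounts at each loading. The size of this effect is poorly established, so determine it under your conditions.

Take a DNA-free polymer and dye mixture for each loading through the same temperature cycle. At every time point, read it (P) alongside polyplexes (S), free DNA with dye (D) and dye alone (B). Fit 100 × (S − P)/(D − B), and verify actual release on a gel.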